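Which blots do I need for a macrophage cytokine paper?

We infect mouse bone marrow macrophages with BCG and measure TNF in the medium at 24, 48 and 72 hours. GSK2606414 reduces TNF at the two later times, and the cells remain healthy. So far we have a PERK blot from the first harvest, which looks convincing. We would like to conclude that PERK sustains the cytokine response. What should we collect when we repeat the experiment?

Blot phosphorylated and total IRE1α alongside PERK at every time you measure TNF.

Your existing blot cannot show whether the drug affects a second arm of the unfolded protein response later. In Zika-infected A549 cells, it can leave IRE1α phosphorylation intact at 24 hours and partly reduce it at 48 and 72. Evidence for this is confined to one cell line and virus strain, so your macrophages need their own time course.

1. At each harvest, lyse uninfected and infected cells treated with drug or vehicle. Prepare tunicamycin controls with and without drug.

2. Probe both sensors and a loading control, and add phosphorylated and total eIF2α. Check ATF6 cleavage if you intend to call that arm unaffected.

3. Score PERK inhibition by loss of its slower band. Other kinases can keep eIF2α phosphorylated.

4. Calculate R as phosphorylated signal divided by total protein, then percent inhibition as 100 × (1 − R with drug / R with vehicle). Use a paired test on log ratios from three or more independent experiments. Plot total IRE1α too, since a decline inflates R.

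5. Use ATF4, CHOP or XBP1 splicing only where infected vehicle samples are positive. These markers can subside while the sensors remain phosphorylated.

6. If phospho-IRE1α changes, run a dose series at that time and read both sensors. There may be no selective concentration, as appears true in the Zika system. In that case, report both effects and retest TNF using PERK depletion or an unrelated inhibitor.

7. Draw a separate conclusion for each harvest. Your case is strongest wherever TNF falls with PERK blocked and IRE1α unchanged. Unchanged TNF could still conceal cooperation between arms.

A weaker phospho-IRE1α band alone will not distinguish off-target inhibition from crosstalk, or establish reduced nuclease activity.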